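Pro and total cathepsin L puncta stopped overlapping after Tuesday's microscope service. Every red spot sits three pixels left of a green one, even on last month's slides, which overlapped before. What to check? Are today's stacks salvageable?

The service has almost certainly shifted your channel registration, and today's stacks should be salvageable.

1. Image 100 to 200 nm multicolour beads with the same objective, zoom and light path. Measure the offset centrally, in the corners and in z.
2. Check whether the saved channel correction was reset or a different dichroic is selected, then send the engineer the bead images and request realignment.
3. If the offset is uniform, move red three pixels right (or the exact bead value) using Fiji's Translate on copies. If it varies, use a bead-derived affine correction.
4. Confirm the correction on your new images of last month's slides, then apply it to everything since Tuesday.

Take those bead images before anyone adjusts the microscope, because aligning on your puncta would bias the colocalisation.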